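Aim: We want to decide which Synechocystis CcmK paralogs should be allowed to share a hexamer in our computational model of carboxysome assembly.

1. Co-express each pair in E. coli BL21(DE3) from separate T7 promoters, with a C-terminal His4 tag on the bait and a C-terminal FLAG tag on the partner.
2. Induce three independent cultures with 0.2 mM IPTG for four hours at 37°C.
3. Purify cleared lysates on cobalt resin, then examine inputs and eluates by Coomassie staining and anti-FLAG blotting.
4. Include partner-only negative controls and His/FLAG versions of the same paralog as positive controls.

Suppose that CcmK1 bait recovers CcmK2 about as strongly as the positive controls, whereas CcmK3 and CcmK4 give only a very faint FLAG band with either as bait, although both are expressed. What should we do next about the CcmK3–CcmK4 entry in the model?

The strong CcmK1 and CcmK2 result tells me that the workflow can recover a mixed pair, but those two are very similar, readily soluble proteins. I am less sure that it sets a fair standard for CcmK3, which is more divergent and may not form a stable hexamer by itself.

Both proteins are expressed, so I next ask whether the constructs themselves could be suppressing the signal. Using either as bait looks like two independent tests, yet each puts tags on both C termini. Those ends lie on the same face of a hexamer, where added peptides might disturb a mixed ring, and an exposed tail can also be clipped along with its tag. CcmK1 and CcmK2 evidently cope, but that need not carry over to other paralogs. There is a real risk that the faint band reflects where I put the tags.

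The entry should stay undecided until I have moved them. I would pair N-terminally His-tagged CcmK4 with CcmK3-FLAG, so that the tags sit at opposite ends and capture does not depend on CcmK3 folding alone. The other three placements would run alongside it with the same controls. Before interpreting any weak lane, I would check that intact bait was recovered. A clear partner band in any arrangement would justify provisionally allowing the pair, with native mass spectrometry to establish that they share one hexamer.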